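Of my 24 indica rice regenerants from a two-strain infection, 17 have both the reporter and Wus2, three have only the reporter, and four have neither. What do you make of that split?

The transformation worked, but 17 of your 20 reporter-positive plants (85%) also carry Wus2, which is high if you wanted it to act only transiently. Assuming you selected for the reporter construct, the four with neither are probably escapes, and the absence of Wus2-only plants is expected.

I'd consider three explanations, in this order:

1. Cells that keep Wus2 regenerate better. Co-transformation is common in rice, and in a reluctant indica, regeneration can enrich strongly for it, especially with a 1:1 mix. Try 9:1 and 19:1 reporter to helper at the same total OD, alongside your current mix and a reporter-only control. Check the Wus2 promoter too, since a weak one such as Axig1 may make enough protein for its own cell but too little for reporter-only neighbours. That is uncertain in rice, so if yours is weak, compare it with a helper using a strong promoter such as maize PLTP.
2. Some Wus2 bands come from surviving Agrobacterium. Retest new leaves from plants established in soil, including a vir gene PCR and wild-type and water controls. Wus2 without vir supports integration. Also check that the primers don't amplify rice's own WUS homologue.
3. Several plants are clones of one event. Trace them to their original calli and count each callus once, unless you can show that the insertions differ.

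Do the PCR and check your records first, since that could change the split within a couple of days. Include an endogenous rice gene so that poor DNA doesn't pass as a negative. If the four remain negative, discard them, and tighten selection only if escapes become a burden.

The three reporter-only plants are your best material. Confirm them with a second Wus2 primer pair, check reporter expression and copy number, and take them to seed. If they are independent, they may be all you need.

Keep the healthiest fertile double positives too, because T-DNAs from separate strains often land at unlinked sites. With one unlinked insertion of each, 3 in 16 T1 plants will have the reporter without Wus2, so screen about 30 per line. If the two keep travelling together and a lower helper dose doesn't help, switch to a Wus2 cassette with inducible Cre excision.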